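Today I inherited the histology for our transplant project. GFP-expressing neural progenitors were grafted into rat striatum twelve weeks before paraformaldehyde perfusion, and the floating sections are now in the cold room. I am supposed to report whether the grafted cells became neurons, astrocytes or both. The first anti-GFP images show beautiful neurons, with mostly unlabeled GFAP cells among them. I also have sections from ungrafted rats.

I am tempted to call those unlabeled astrocytes host cells. But that assumes I can detect GFP equally well in both lineages. In fixed brain, expressing astrocytes can stain poorly while neurons look perfect, probably because masked epitopes push dim cells below threshold. I could end up crediting the graft's astrocytes to the host.

So I need heated and unheated neighbors through each graft. I'll give the heated ones 15 minutes at 80°C in 0.1 M Tris at pH 8.0 with 50 mM glycine, let them cool, rinse, and only then block. Antibodies and microscope settings must match across the pair. Heat can change background, so ungrafted tissue gets both treatments and supplies my thresholds.

Within matched graft areas, I'll count GFP/GFAP double-positive cells over all GFAP cells, then repeat for NeuN. If heating lifts the astrocyte fraction, with ungrafted tissue blank and structure and markers intact, I'll heat the whole series.

The basis for this is thin and may not carry over to grafts. If my pairs agree, I can skip the heating.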